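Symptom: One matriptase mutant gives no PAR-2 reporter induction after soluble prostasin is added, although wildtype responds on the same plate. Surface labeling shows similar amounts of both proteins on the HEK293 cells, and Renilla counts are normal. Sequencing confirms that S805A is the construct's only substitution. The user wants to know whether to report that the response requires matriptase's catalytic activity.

This pattern arises because prostasin-driven reporter induction in these cells depends on matriptase having a working catalytic site. A protein can be made and delivered to the surface normally while contributing no proteolysis.

A similar pattern is misleading when the mutation blocks activation cleavage, as R614Q does. That zymogen retains some catalytic activity and signals with coexpressed, active, membrane-anchored prostasin, despite appearing dead with the soluble protein. Such mutants need retesting by cotransfection.

S805A leaves the activation site intact and removes the catalytic serine. There is no residual activity for an anchored partner to uncover, and this mutant stays near background with either form of prostasin. Accept the negative result and keep the present assay.

To report it, calculate firefly/Renilla for each well and divide by the value for prostasin-treated wells lacking matriptase. Show wildtype and S805A from independent transfections together with the surface measurements. State that matriptase catalytic activity is required under these conditions. The result does not establish whether activation cleavage is needed or which enzyme directly cleaves PAR-2.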